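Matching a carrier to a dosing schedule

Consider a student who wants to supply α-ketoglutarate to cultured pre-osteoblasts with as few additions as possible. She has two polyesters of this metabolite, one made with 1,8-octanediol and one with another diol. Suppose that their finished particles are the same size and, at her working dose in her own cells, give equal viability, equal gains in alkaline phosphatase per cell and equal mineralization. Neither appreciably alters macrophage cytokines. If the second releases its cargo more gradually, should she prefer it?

She should. Release rate is the proper basis for choosing between these two materials.

It becomes an unsafe basis when a diol is selected before anyone knows how the resulting particles affect the target cells. These polyesters yield about one diol molecule for each α-ketoglutarate as they hydrolyze, and the choice of diol can reverse the biological response. In mouse MC3T3-E1 pre-osteoblasts, particles of about 1 µm made with 1,10-decanediol can strongly depress alkaline phosphatase, although their octanediol counterparts increase it. A release curve would give no warning of that difference.

The student already has the information that a release curve lacks. Her alternative has been assessed as finished particles, at a matched size, in the cells she intends to treat. It equals octanediol for both survival and function, and the mineral and cytokine readings agree. Further screening would only answer the same question again.

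What remains is ordinary scheduling. She should take the more gradually releasing formulation, keep to the dose already tested, and set the interval between additions from its release curve.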